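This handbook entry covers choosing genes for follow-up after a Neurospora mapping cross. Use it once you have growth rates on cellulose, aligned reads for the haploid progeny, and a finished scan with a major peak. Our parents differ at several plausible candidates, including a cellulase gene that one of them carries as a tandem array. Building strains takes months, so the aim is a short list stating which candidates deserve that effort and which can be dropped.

1. Retain the array even if it lacks a peak. Repeats can be lost or gained within one cross, leaving markers accurate about parentage but misleading about dosage.

2. Divide deduplicated repeat depth by single-copy flank depth for every phenotyped isolate, because this shows what each actually carries.

3. Regress growth on those counts within each major-peak genotype, because pooling can dilute an effect confined to one background.

4. Drop the candidate only if both confidence intervals exclude a worthwhile effect, because a wide interval leaves the question open.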